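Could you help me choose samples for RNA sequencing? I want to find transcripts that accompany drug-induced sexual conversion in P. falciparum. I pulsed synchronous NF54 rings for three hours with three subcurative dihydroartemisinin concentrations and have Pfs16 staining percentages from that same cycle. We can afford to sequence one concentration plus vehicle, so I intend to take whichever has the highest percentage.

First establish that any of those concentrations increases conversion. Rings exposed to dihydroartemisinin can become Pfs16-positive more often without yielding detectably more gametocytes. The drug may activate some gametocyte genes without further development, so your selection could lead you to label a drug response as a conversion signature. Finding more pfs16 RNA would not settle the matter.

Before booking the sequencer, repeat the pulses as follows.

1. Wash out on day 0 and add N-acetylglucosamine. Keep unblocked companion cultures to verify that most parasites survive.
2. Record every arm's parasitaemia on day 1, before schizonts burst.
3. Make Giemsa smears on day 4 and score unmistakable D-shaped or elongated gametocytes, leaving out doubtful round cells.
4. Divide gametocytaemia by that arm's day-1 parasitaemia and multiply by 100. Inspect gametocytaemia itself, because a smaller denominator inflates the rate.
5. Smear again later to catch delayed development.

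Choose the concentration from these results. The staining discrepancy is poorly characterised, so compare both readouts in your cultures. If only Pfs16 rises, describe the sequencing project as profiling the drug response, with conversion undemonstrated.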